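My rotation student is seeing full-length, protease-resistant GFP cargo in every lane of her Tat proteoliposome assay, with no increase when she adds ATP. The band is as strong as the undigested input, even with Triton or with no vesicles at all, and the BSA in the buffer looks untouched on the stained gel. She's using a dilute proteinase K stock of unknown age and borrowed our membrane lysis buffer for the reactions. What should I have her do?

Have her use fresh proteinase K and fresh assay buffer without inhibitors or detergent. The intact BSA says the protease isn't working, either because the lysis buffer contains PMSF or AEBSF, or because the stock has died.

- Before using more proteoliposomes, she should test old and new enzyme in both buffers on cargo plus BSA, at 0.2 mg/mL for 30 minutes on ice. That shows which is at fault.
- Folded GFP resists even active proteinase K, so expect a small downward shift as the signal peptide goes. That can mimic processing, so she should score a digestible C-terminal tag or switch to SufI.
- Once the Triton and no-vesicle lanes clear, she can repeat the ATP comparison, which so far says nothing about transport.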